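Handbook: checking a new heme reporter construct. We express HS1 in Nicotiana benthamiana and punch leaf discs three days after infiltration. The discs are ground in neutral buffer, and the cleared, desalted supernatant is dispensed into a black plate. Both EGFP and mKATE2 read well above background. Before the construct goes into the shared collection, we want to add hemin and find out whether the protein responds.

Use an ordinary hemin titration. Hemin is an unreliable control when it has to enter intact tissue: discs bathed without surfactant can show no response even in the cytosol, probably through poor uptake. For living leaves, one raises heme with 5-aminolevulinic acid and lowers it with gabaculine, which shifts the cytosol, plastids and mitochondria but hardly the nucleus. These discs have been ground, however, so nothing separates the sensor from added hemin.

1. Prepare fresh hemin stock and protect it from light. Dilute it just before use, because it aggregates in aqueous buffer.
2. Add a series from zero through nanomolar to low micromolar concentrations to equal portions of extract. Keep the solvent constant so that hemin is the only variable.
3. Make the same additions to extract from leaves without the sensor. These wells supply the background for each dose.
4. Mix, and read both channels until the signals settle, so that all wells are compared after binding is complete.
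5. Subtract the backgrounds, divide EGFP by mKATE2, and normalize to the solvent control. Heme quenches EGFP, while mKATE2 accounts for the amount of sensor.
6. Look for a ratio that falls with dose and levels off, with mKATE2 roughly steady. A strong loss in both channels suggests optical interference or precipitation.
7. Repeat with extracts from separate plants, and accept the construct if the decline is reproducible. If the curve stays flat, investigate the protein, the stock and competing heme binders in the extract. Uptake cannot be the explanation.

Record a passing construct as responsive in extract. Other proteins also bind hemin, so the midpoint of this curve is not the sensor's true affinity. Experience with intact leaves varies among labs, and anyone taking the construct into living tissue should check their treatments against a mock there.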